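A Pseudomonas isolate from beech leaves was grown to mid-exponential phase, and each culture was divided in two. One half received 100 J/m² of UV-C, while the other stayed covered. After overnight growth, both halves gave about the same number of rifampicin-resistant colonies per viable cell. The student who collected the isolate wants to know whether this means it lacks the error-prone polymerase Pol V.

Each resistant colony requires an ancestor that both mutated and survived. Heavy killing can therefore erase induced mutants, while regrowth restores the total count. Even strains with several Pol V operons can be UV-sensitive, so equal frequencies cannot establish that Pol V is absent.

It follows that gentler exposures must be tested. Use 0, 2, 5, 10, 20 and 100 J/m², measure survival immediately, and after regrowth divide each median mutant frequency by the unirradiated median. Induction of severalfold to tens of fold may emerge. Killing is the likely, though unproven, explanation.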